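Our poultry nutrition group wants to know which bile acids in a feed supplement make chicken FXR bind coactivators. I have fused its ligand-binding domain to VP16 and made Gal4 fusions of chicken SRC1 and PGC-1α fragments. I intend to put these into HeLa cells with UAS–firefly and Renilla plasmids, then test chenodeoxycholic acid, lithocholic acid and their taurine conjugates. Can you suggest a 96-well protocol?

The most useful change is to add a plasmid expressing RXRα, fused to neither Gal4 nor VP16. Your design looks complete because Gal4 binds the reporter, but FXR can need its dimer partner to engage coactivators as well. HeLa cells may simply make too little. You could see nothing with PGC-1α even under a potent agonist, and dismiss weaker supplement components that really do recruit SRC1.

Support for this comes from a single cell line and two coactivator constructs, so establish whether it applies to your chicken proteins before screening.

1. Prepare 50 ng UAS–firefly, 5 ng VP16–FXR and 5 ng Gal4–coactivator per well, plus 1 ng Renilla plasmid if your Gal4 backbone lacks that gene.
2. Split each mix into a version without RXRα and a dose series centered on 5 ng. That amount comes from transactivation work and may need adjusting. Top up to equal DNA with empty vector.
3. Wait 24 hours, then add vehicle, obeticholic acid as the expected strong agonist, or chenodeoxycholic acid as the weaker one. A reasonable starting concentration is 10 μM. Measure both luciferases after another 24 hours.
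4. Work out fold change as (firefly/Renilla with ligand) ÷ (firefly/Renilla with vehicle), always within one mix. Look at whether RXR moves the baseline.
5. Take the smallest RXR amount that gives clear, repeatable induction, and use it throughout the supplement panel.
6. Run empty VP16 in place of the receptor, leaving RXR in, to show that responses require chicken FXR.

If obeticholic acid does nothing, look at RXR first. If only the taurine conjugates fail, they may need an uptake transporter. Keep both coactivators, because one need not predict the other. Should you later find a receptor variant that loses signal, test its dimerization against Gal4–RXR.

Describe your findings as recruitment with RXR present, because the partner may also touch the coactivator.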